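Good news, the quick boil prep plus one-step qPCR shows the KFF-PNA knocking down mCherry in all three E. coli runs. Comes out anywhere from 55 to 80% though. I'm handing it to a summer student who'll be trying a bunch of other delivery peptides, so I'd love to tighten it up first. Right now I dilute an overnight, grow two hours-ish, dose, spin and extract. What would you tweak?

I'd replace "two hours-ish" with dosing at a fixed OD. These conjugates bind to cells, so differences in density change the dose per cell, and growth state affects both uptake and mCherry expression. Three runs at 55 to 80% is a good start, so keep the boil prep for KFF and pin down the steps around it.

- Dilute the overnight 1:200 in the same medium each time, grow to an OD600 of about 0.3, then adjust to one dosing density close to your current one using warm medium. Fix the induction timing too, if there is any.
- Use low-binding plastic and single-use PNA aliquots, warmed and mixed before dosing. Check each new conjugate's concentration by A260.
- Time the exposure exactly and stop it with 0.2 volumes of ice-cold 5% phenol in ethanol before spinning. Many mRNAs last only minutes, so a longer queue of tubes matters. Check once that this suits your prep.
- Boil the same number of cells in the same volume for the same time.
- Treat with DNase and include no-RT controls, aiming for a gap of at least five cycles. Boil preps carry DNA, which masks knockdown, especially with a plasmid reporter.
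- Normalise to a reference gene that stays steady with treatment, and keep the amplicon clear of the PNA site, since leftover PNA can block the reaction.

Have the student run untreated cells, KFF-PNA and a mismatch control every time, with three independent cultures per peptide. Choose a dose where KFF gives about 50% knockdown so better carriers have room to show it, and record final OD to flag toxicity. Any hit then needs its own mismatch control.

A prep that suits KFF may not suit every carrier. With Tat-PNA, hot formamide lysis can shift the 23S and 16S bands despite column cleanup. Free peptide can miss this, so have the student compare treated and untreated RNA on a gel once per intact conjugate. If bands shift, qPCR may or may not be affected, so try mild lysozyme lysis plus a column, and use that throughout if they realign.

Before handing over, split one treated culture into three preps, and do the same with an untreated one. If those agree, the scatter is coming from growth or dosing. If they don't, look at the extraction, starting with a tenfold template dilution to check for inhibition.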